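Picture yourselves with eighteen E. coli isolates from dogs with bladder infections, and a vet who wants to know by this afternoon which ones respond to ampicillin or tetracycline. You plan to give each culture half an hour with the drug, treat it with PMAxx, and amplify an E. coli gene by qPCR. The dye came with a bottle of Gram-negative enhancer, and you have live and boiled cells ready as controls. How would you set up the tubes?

Most of you would put enhancer in everything and call a lost signal susceptible. But the dye reports permeability, and permeable cells may be alive. After ampicillin, the enhancer can silence even resistant E. coli. Your live and boiled controls will look perfect, because neither met the drug. With tetracycline, leaving the enhancer out can make susceptible cells look resistant.

So choose for each drug. Incubate known resistant and susceptible strains, at about 10^7 CFU/mL, for 30 minutes at 37°C with 16 µg/mL ampicillin, 8 µg/mL tetracycline or no drug. Split each into no dye, 25 µM PMAxx, and PMAxx plus 1× enhancer. Allow ten minutes in darkness and ten under light on ice. Include heat-killed and no-template controls.

Subtract the no-dye Ct from the dye Ct. Keep the condition where exposed resistant cells resemble live cells and susceptible cells shift later. Expect dye alone for ampicillin and added enhancer for tetracycline.

The evidence covers few strains, so run both exposed controls every time, and call your results presumptive until checked against broth microdilution.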